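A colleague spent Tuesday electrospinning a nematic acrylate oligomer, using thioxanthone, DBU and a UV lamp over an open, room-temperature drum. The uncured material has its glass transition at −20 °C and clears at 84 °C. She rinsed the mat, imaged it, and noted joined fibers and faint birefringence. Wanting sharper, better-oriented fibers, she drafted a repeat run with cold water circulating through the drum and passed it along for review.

Blaming excess warmth would overlook the likelier fault, which is slow curing. These fibers remain soft even on a water-cooled drum, and cooling could delay the crosslinking that fixes them. Revise the run to bring the surface to roughly 50 °C with an infrared lamp. Earlier gelation appears to outweigh the extra flow, so both definition and orientation can improve. That explanation is inferred, and chilling remains untested. Make an unheated mat from the same solution, wash both in dichloromethane, and let electron and polarized microscopy decide.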